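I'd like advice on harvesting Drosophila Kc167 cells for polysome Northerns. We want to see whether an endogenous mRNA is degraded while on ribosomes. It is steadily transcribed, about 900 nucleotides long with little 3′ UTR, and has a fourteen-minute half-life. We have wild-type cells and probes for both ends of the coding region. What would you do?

The steady transcription is what I would plan around. When every molecule destroyed is promptly replaced, the sample consists largely of whole ones, and the few being dismantled are easily overlooked. Your blot could show only full-length message even if most of its decay occurs on ribosomes.

I would cut off the supply for one half-life and then freeze elongation, catching the remaining transcripts partway through decay. This enriches fragments for a reporter in S2 cells. I suspect it will help with your gene and line, but you will have to check.

Give 5 µg/mL actinomycin D for fourteen minutes, add 100 µg/mL emetine on top, and harvest ten minutes afterwards. Include a seven-minute gap and an emetine-only flask, and make sure the polysome traces match. Keep whichever treatment makes the shortened, 3′-only species strongest relative to the intact band while remaining comfortably detectable.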